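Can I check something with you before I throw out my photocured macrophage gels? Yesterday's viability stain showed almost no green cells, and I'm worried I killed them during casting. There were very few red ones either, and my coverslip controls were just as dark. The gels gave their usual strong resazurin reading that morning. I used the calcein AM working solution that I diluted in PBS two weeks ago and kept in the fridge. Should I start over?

No, keep the gels. Your calcein AM has almost certainly gone off. It hydrolyzes in PBS, even in the fridge, and the product can't enter cells. The equally dark coverslips point to a staining failure, while strong resazurin and few red cells suggest that your macrophages are alive.

Here is how I'd confirm it today:

1. Make fresh working solution from the DMSO stock, using about 2 µM calcein AM and your usual dead stain, such as 4 µM ethidium homodimer-1. Dilute into serum-free buffer just before use, because serum esterases cleave the dye. HBSS with calcium and magnesium helps keep macrophages attached.

2. Test a healthy coverslip first, rinsing off the medium and staining for 20 to 30 minutes in the dark. Include another killed with 70% ethanol for 10 minutes, so you know the red dye works too.

3. Once the healthy coverslip is bright green, stain one gel. Wash it two or three times for five minutes to remove serum and leftover resazurin product, which fluoresces red. Allow 45 to 60 minutes at 37°C for the dye to penetrate, then rinse and image at several depths.

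If the coverslip stays dark, check the green filter set and light source with any known fluorescent sample. If the microscope is fine, open a new vial of calcein AM, since moisture can spoil the DMSO stock as well. If only the gel's center is dark, with no red cells, stain longer or cut the gel and stain the exposed face. I'd only consider recasting if a working stain shows mostly dead cells.

Meanwhile, feed the remaining gels as usual and record yesterday's result as a failed stain. Store the stock in single-use aliquots in anhydrous DMSO at -20°C, dry and dark, and let each warm up before opening to keep condensation out.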